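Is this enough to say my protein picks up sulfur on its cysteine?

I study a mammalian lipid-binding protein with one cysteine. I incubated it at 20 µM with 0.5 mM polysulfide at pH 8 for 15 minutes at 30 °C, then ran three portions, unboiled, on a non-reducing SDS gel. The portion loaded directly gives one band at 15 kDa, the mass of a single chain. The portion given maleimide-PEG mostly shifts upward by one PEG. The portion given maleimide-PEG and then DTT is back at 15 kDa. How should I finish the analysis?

Yes, the usual reading holds, and your gel supports a persulfide or longer sulfur chain on that cysteine.

This pattern can mislead when polysulfide has first linked two subunits. Labeling can break such a bridge, making even a fully covalent dimer look like a PEGylated monomer that responds to DTT. However, your directly loaded portion shows the protein before labeling, and it is already monomeric. With only one cysteine, it cannot have an internal bridge either. You can proceed normally.

1. Confirm the assignment with a reduced control. Treat the protein with 1 mM DTT in place of polysulfide, then label it, keeping maleimide in excess over all thiols or removing the DTT first. An ordinary thiol forms a thioether, so this shift should persist when you add excess DTT afterward.
2. Check specificity with a cysteine-free variant, which should not shift. A sample oxidized with 5 mM CuCl₂ provides a reference for any disulfide dimer the protein can form.
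3. Measure the bands in your labeled polysulfide lane, and divide the shifted intensity by the shifted plus unshifted intensity. Do the same for the lane that received DTT and subtract that value. Treat the difference as an approximate fraction with reversible label, since labeling may be incomplete and PEG can affect staining.
4. Measure intact masses with and without iodoacetamide. Without it, each extra sulfur adds 32 Da. With it, an ordinary thiol gains 57 Da and a trapped persulfide gains 89 Da, while longer chains appear at further steps of 32 Da. The gel alone cannot count those sulfurs.
5. Show all three lanes together in your figure. State that the treated protein remains monomeric on the denaturing gel and acquires DTT-removable PEG, consistent with a persulfide or longer chain. Narrow that to a persulfide if the masses show one added sulfur.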